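The biosensor KB1691 is meant to tell pharmacologists when a receptor has switched on one signalling protein, Gs. However, it also responds to activation of the Gq/11 family, so receptors that use both pathways get too much credit for Gs. Researchers disable Gq/11 with an inhibitor and measure what is left.

A probe's specificity can thus depend on what else is around, and removing one candidate source is a way to find out.

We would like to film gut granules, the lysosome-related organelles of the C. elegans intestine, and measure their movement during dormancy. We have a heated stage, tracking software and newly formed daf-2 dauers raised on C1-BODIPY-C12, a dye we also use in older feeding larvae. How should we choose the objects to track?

The easy choice would be to reuse a familiar signal in an unfamiliar state, but such a signal may have acquired other sources. Bright fluorescence would be our sensor, with lipid droplets supplying the unintended response, and we would publish droplet movements as granule behaviour.

Granules do shine brightest in late non-dauer larvae. In newly formed daf-2 dauers, however, most bright structures are droplets, so brightness should not choose the targets. In place of an inhibitor, use a glo-4 mutation, which removes gut granules. Compare daf-2 dauers with and without it, matching age, dye and microscope settings. If the bright pattern persists, track granules with an independent marker whose signal disappears in that mutant.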